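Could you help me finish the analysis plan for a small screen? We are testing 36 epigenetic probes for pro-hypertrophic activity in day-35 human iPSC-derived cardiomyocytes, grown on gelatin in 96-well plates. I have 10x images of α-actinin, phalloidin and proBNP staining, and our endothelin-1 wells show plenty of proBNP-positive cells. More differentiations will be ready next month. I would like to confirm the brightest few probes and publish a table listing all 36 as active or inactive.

Use next month's cells to run quantitative PCR on all 36 probes, and let that decide the table. In this model, compounds that raise NPPA or NPPB mRNA two- to fivefold can escape both proBNP staining and 10x morphology. Endothelin-1 is so strong that seeing it says little about your sensitivity to them, and following up only the bright wells would leave them mislabeled.

1. Confirm that one well yields enough RNA, and pool wells if it does not. Establish a nontoxic dose for each probe.
2. Treat cells aged at least 30 days for 24 hours in serum-free medium, aiming for four or five independent differentiations.
3. Put vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1 on every plate. Bryostatin-1 stands in for the moderate actives you could otherwise lose.
4. Assay both NPPA and NPPB, since a weak probe may move only one. Use ACTB and 18S as references.
5. Average the technical replicates. Calculate ΔCq as the target Cq minus the mean reference Cq, and fold change as 2^−(ΔCq treated − ΔCq vehicle). Compute confidence intervals across differentiations on the Cq scale, then convert them.
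6. Choose a hit threshold from the spread of your vehicle wells. You can begin with 1.5-fold, although that value has not been validated.
7. Enter a probe as inactive only if both controls responded and the upper fold-change limits for both genes lie below the threshold. A clear rise above it in either gene is a hit. Retest the remainder.

Keep your images as supporting data. Score perinuclear proBNP at 24 hours, with brefeldin A for the final three, and cytoskeletal area and intensity at 48 hours. Do not fail plates for lack of enlargement, because endothelin-1 can brighten fibers without making cells bigger.

These imaging limits have not been established across many lines. If your imaging reliably detects bryostatin-1, it can be used to exclude probes. In the paper, describe transcript hits as hypertrophy-associated signaling, since they do not prove growth.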